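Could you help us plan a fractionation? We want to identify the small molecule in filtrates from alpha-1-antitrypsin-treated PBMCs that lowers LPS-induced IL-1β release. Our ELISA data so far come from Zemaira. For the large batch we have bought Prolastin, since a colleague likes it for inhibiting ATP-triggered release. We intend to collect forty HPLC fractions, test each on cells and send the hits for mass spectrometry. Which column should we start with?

Check your starting material first, because Prolastin filtrate will probably have little or no activity to fractionate. Suppression with LPS follows the protein's free Cys232 thiol, which is plentiful after Zemaira's reducing purification and scarce in Prolastin. Your colleague's ATP assay favors the opposite, oxidized form.

Buffer-exchange both products, run a fluorimetric thiol assay, and calculate blank-corrected moles of thiol per mole of protein. Then compare unfractionated filtrates on the same donors' cells, since this association rests on limited evidence. Scale up only a thiol-rich lot with confirmed activity, and choose the column by how well it recovers that activity.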